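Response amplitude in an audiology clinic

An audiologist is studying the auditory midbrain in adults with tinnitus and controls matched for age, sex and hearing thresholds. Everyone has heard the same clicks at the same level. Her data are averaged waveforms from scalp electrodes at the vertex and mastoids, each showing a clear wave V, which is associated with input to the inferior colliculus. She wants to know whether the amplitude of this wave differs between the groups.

Measure wave V by the same rule in everyone, from its peak to the following trough, with group labels hidden. Use identical filters and artifact rejection criteria, and confirm that residual noise is comparable. Average the ears if both were tested, so that each person contributes one value. Then compare the groups with Welch's t-test, and report both means and their difference with its 95% confidence interval.

Extra work would be needed if these amplitudes came from fMRI of the colliculus. There, someone must outline a tiny nucleus and choose voxels within it. Hand-drawn and template outlines can affect patients and controls unequally, so the outline has to be varied separately from voxel selection before a difference is claimed.

These amplitudes come from electrodes at standard scalp positions. No anatomical boundary or voxel choice enters the measurement, so the ordinary comparison is appropriate. Read the result as an estimate of the group difference in wave V amplitude, remembering that an association alone does not establish that tinnitus caused it.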